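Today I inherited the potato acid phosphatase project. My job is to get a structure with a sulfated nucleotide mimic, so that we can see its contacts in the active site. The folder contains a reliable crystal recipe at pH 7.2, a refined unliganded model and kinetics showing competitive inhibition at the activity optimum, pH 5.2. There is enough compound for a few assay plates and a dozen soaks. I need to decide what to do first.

I should choose the soak pH from an inhibition curve. Spiking the existing drops is tempting, but a highly charged mimic can bind around a hundred times more weakly just 2.5 pH units away. Even millimolar compound might then give no density, and the activity optimum need not be the binding optimum.

I will spend the plates on IC50 and Km from pH 7.2 to roughly 3, using one substrate concentration for all IC50 curves. Then Ki = IC50/(1 + [S]/Km), and [L]/([L] + Ki) gives my best-case occupancy at ligand concentration [L].

Next I will transfer crystals to the pH with the lowest Ki they can survive. The fresh solution needs precipitant, compound close to saturation and around 0.6 M buffer to overwhelm carryover. I will try 15 minutes, then cryoprotect without changing pH, buffer or compound concentration.

Only omit density for the complete mimic will count. This strategy has not been widely tested, so if my plates show tight binding at pH 7.2, I can skip the shift.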